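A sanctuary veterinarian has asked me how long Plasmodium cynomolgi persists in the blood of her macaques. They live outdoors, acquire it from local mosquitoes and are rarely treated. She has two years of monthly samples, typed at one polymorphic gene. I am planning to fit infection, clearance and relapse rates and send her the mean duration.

This parasite relapses like vivax, and one gene cannot separate continued infection from a matching relapse. My model may therefore chop long infections into short ones, understating both duration and time to relapse. I am extrapolating from vivax, so I will simulate her schedule with durations up to several times my estimate and refit with identical priors. Unless those long durations are recovered, I will give her a probable lower bound and explain that the real mean could be far above my credible interval.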